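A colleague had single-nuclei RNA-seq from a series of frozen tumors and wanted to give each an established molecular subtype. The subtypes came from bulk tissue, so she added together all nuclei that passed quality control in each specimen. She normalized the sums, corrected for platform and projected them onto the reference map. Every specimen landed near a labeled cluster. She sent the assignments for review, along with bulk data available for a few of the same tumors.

The summing step should be redone before these labels are used. Including everything seems faithful to a whole-tissue reference, but the nuclei came from a particular fragment, survived isolation unequally and represent cells with different amounts of RNA. Their mixture can differ greatly from what bulk sequencing sees. A specimen may therefore sit beside a cluster simply because they share normal cells.

She should identify neoplastic nuclei from markers and inferred copy-number changes, then sum only their raw counts. Immune, stromal, diploid supporting and adjacent normal cells all stay out. She should put these new profiles through normalization, platform correction and projection as their own set.

The revised table should show both labels and each specimen's neoplastic fraction. The neoplastic label takes priority, and any disagreement calls for a look at the abundant normal populations. Sparse specimens whose labels change on resampling should remain unassigned.

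Other groups have had mixed results with this default, so she should check which version better matches her paired bulk data, especially if any subtype rests mainly on stromal or immune genes.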